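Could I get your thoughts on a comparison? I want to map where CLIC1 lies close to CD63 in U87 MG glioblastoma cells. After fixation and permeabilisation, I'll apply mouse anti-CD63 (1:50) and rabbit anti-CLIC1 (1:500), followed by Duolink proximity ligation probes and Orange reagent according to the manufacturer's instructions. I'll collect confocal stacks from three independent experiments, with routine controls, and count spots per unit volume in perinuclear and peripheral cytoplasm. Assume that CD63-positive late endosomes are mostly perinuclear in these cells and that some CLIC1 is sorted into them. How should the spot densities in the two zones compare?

Proximity ligation makes a spot when two antibody-linked oligonucleotides sit close enough to template a DNA circle, which is then amplified and labelled. Here that requires the CLIC1 and CD63 epitopes to lie within roughly 40 nm of each other. Spot density therefore follows where the proteins are neighbours, whether or not they bind directly. CLIC1 sorted into late endosomes will be close to abundant CD63 on their limiting membranes and internal vesicles, whereas CLIC1 dispersed in the cytosol will meet CD63 much less often.

Could non-specific probe binding produce the same picture? A lone stuck probe gives no signal, since both kinds must land together, so this background is usually sparse. To mimic your result, it would have to be both abundant and concentrated around the nucleus, and your routine controls omitting each primary antibody would show that. It is no reason to change the prediction.

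You should find a clearly higher spot density in the perinuclear cytoplasm than in the periphery, with the same direction in all three experiments. Because you count per unit volume, the greater thickness of the cell near the nucleus is already accounted for. Expect some peripheral spots from outlying endosomes and surface CD63, and few in the negative controls. The size of the difference will depend on how tightly the endosomes cluster and how much CLIC1 they contain, but the map should broadly follow the CD63-positive compartment.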